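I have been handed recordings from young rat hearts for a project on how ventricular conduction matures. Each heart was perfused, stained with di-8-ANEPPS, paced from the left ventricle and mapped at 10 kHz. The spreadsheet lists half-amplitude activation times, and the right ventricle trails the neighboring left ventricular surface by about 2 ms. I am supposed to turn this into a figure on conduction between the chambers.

First I need to look at the barely filtered upstrokes and map any that rise quickly and then creep to their peak. In mice, that shape appears over the thin right ventricle, probably because the septum shines through and activates later. The extra amplitude pushes the halfway crossing about 2 ms late, which would be my whole effect. Young rats have thin walls too, although I cannot assume the same error, and even the mouse evidence is limited.

Next I will retime every site at the peak of its Savitzky–Golay derivative, using the shortest window that gives a stable peak and checking that it lands on the first fast phase. Then I will map half-amplitude time minus derivative time and recalculate the lag.

Retiming may only halve the error, so a leftover millisecond proves nothing. To claim a real delay over two-phase sites, I need unipolar electrograms timed at their steepest downstroke. Otherwise my figure will show both timings without attributing the lag to conduction. If all the upstrokes are uniform, the spreadsheet can stand.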